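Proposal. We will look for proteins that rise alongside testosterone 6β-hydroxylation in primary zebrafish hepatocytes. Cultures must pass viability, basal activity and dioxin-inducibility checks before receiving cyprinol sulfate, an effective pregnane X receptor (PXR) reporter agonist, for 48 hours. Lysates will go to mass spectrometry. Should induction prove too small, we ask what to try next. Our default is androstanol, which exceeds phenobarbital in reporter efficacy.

Review. Weak induction would ordinarily cast doubt on the cultures, but your entry checks already establish that they are alive and capable of induction, although dioxin probes the aryl hydrocarbon receptor rather than PXR. My concern is that the first choice and the fallback rest on the same borrowed ranking. When a model cell omits something that the real cell does to a compound, it can overrate a whole group of related chemicals, so moving down its list repeats the error.

You would be replacing a bile salt with a steroid. Hepatocytes may clear both faster than reporter cells do, though this remains conjecture. Two modest responses could persuade you that the pathway is too feeble for proteomics.

Make phenobarbital the fallback. Reporter data give approximately the right concentrations for these hepatocytes, but not reliably the right order of maxima. Phenobarbital should deliver roughly twice androstanol's 6β-hydroxylation, and the lack of a constitutive androstane receptor in fish doesn't prevent it. Run a 48-hour series through its half-maximal concentration, near 0.9 mM, up to about 3 mM, and recheck viability after treatment. Alongside it, repeat cyprinol sulfate with regular replenishment, which should improve induction if depletion is responsible.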